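Exon arrays are meant to reveal splicing by subtracting a whole gene's expression change from each exon's change. When the IterPLIER algorithm summarises genes and PLIER summarises exons, gene changes are exaggerated, probably because bright probes are favoured. Exons in rising genes then falsely appear skipped.

Similarly, the shaded face of a mouse ear seems a natural baseline for the face given ultraviolet light. But its deep pigment can decline, for unknown reasons, so comparing faces overstates tanning. Both corrections import the baseline's own movement.

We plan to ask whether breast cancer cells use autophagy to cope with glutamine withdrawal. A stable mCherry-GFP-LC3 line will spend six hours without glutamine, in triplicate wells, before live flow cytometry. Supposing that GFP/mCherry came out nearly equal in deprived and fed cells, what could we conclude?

Here mCherry is the baseline, like the gene estimate or shaded face, and it too can move. Lysosomes quench GFP and then digest mCherry, which can drop nearly as much within six hours. A flat ratio therefore fits either no response or real flux that has cancelled out.

Findings vary among laboratories, so inspect the channels individually, with identically treated cells expressing mCherry-GFP without LC3 alongside. For each colour, calculate R as the reporter's deprived/fed intensity divided by the control line's. Score autolysosome formation as 1 − R(GFP) and degradation as 1 − R(mCherry). If both exceed fed-cell variation across three independent experiments, increased flux is supported. Confirm it with bafilomycin A1, which should largely prevent both losses.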